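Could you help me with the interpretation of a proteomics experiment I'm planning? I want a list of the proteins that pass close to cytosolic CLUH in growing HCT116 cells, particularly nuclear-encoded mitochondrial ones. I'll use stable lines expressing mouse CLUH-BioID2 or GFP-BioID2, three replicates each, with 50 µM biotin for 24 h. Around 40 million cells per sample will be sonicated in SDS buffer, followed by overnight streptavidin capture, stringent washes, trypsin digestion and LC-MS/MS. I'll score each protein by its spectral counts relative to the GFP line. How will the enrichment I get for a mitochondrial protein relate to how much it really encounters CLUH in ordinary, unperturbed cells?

The obvious reading is that a protein enriched over GFP-BioID2 comes within roughly 10 nm of CLUH more often than it does a generic cytosolic protein. For a matrix protein, that would usually happen during or just after translation. The biotin is covalent, so the protein keeps its mark after import, and your SDS lysis recovers it wherever it ends up.

This could be undone if biotinylation blocked import, leaving precursors stranded near CLUH and inflating their counts. For that to matter, the tag would have to stop a substantial share of labelled molecules, and they would have to persist. Neither is likely. Biotin adds only about 226 Da to a lysine, and the translocases pass unfolded chains carrying small modifications of that kind. Modifying a presequence lysine removes one positive charge, but much of the targeting charge comes from arginines, and BioID2 is slow enough that a passing precursor will rarely get more than one tag. Streptavidin, which could obstruct import, is only added after lysis. Precursors that do fail to enter are generally degraded quickly.

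Moreover, a protein must already have come near the fusion to be tagged. Stranding it and tagging it again would add little, because one biotin is enough for capture and you are counting peptides from the captured protein. Any import penalty would also apply to molecules tagged in the GFP line.

The ratio is semi-quantitative, as usual for BioID. It sums labelling over 24 h, and comparison with GFP largely offsets differences in abundance, lifetime and accessible lysines, although low spectral counts give noisy ratios. It won't provide an encounter rate or distinguish binding from proximity.

The obvious reading holds. Mitochondrial proteins consistently enriched across your three replicates are good candidates for passing close to CLUH in normal cells, most plausibly on their way to ordinary import.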